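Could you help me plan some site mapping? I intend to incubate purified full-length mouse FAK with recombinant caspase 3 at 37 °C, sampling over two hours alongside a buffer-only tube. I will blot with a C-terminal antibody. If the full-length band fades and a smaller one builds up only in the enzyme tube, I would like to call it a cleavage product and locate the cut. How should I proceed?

Reciprocal bands can arise when a protein is cut, or when cells lose it while separately making a shorter relative. Etoposide-treated mouse fibroblasts do the latter, producing FRNK from its own transcript as FAK declines. Your tubes contain purified proteins and nothing that can transcribe or translate, so a new, enzyme-dependent FAK band is a cleavage product.

Go straight to mapping. Isolate the smaller band, identify its new N-terminus by Edman sequencing or mass spectrometry, and mutate the aspartate just before that position. Then repeat the digest to confirm that the mutant resists the cut.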